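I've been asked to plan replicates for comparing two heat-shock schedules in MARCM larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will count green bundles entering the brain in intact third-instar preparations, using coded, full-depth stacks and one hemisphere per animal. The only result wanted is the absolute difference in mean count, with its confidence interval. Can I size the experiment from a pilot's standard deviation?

Scorer bias would be most people's concern, but the stacks are coded. What catches my eye is that the count treats repressed tissue as contributing nothing, whereas anything escaping repression raises the baseline. That does happen here. Bolwig's nerve expresses GFP despite Tub-Gal80, so even a clone-free hemisphere has one green bundle arriving through the optic stalk. Each raw count will exceed the clonal count by one.

That would matter for a ratio, or for the proportion of animals with clones. But I am subtracting one mean from another, and both contain the same extra bundle. It cancels, and adding a constant leaves the standard deviation unchanged too. I'll take the pilot counts as they are, choose the smallest difference worth detecting, and do the ordinary two-group power calculation with the animal as the unit.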